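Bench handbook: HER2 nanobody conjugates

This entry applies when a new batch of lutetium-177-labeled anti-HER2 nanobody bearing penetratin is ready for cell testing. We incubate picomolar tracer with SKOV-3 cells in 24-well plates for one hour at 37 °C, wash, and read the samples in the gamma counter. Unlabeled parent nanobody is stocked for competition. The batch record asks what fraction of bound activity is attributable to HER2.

1. Plate equal amounts of SKOV-3 and HER2 knockout cells, and treat **both** with and without micromolar parent nanobody. This matters most, because the parent can displace penetratin conjugates from receptor-negative cells too. The SKOV-3 decrease alone is not even a dependable minimum.
2. Run labeled parent through the same layout. Near-complete blocking and negligible knockout binding confirm that the reagents and cells work.
3. Collect a cold acid wash separately from the lysate, since tracer internalizes at 37 °C. Convert counts to percent of added activity so that wells are comparable.
4. Subtract the knockout's decrease from the SKOV-3 decrease to discount displaceable background. Divide by unblocked SKOV-3 binding to obtain the fraction, propagating all four errors.
5. Compare the blocked wells. Higher SKOV-3 values suggest incomplete competition or unequal backgrounds, so titrate the blocker on both lines and mark the result approximate.
6. Record all four values, because this correction has a narrow evidence base and no formal validation. If no negative cells were run, enter the result as "blockable."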